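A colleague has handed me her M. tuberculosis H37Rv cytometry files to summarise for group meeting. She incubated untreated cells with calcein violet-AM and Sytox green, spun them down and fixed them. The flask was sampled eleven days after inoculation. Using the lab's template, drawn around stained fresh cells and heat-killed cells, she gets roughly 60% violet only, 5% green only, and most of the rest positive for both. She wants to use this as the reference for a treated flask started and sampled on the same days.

Is there any reason to reject 60%? I would challenge it in an exponentially growing culture, where about 90–95% should be calcein-only. There, blaming poor dye entry or formaldehyde could hide a Sytox boundary that cuts through healthy cells.

This flask, though, was eleven days old. Around 60% is ordinary by then, and the remainder sits where I would expect it. Ageing moves cells mainly into the double-positive region while leaving the Sytox-only fraction small. Her template already accommodates the background of stained live cells, so I have no reason to widen the gate or repeat the staining.

I'll take the numbers as they stand. I'll tabulate all four fractions, put the culture age in the caption, and compare the treated flask directly against them. It is the right reference because the two flasks are the same age. I'll label the double-positive cells by their staining alone, since cultures this old can still give high colony counts, and I'll leave any statement about killing to her plates.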